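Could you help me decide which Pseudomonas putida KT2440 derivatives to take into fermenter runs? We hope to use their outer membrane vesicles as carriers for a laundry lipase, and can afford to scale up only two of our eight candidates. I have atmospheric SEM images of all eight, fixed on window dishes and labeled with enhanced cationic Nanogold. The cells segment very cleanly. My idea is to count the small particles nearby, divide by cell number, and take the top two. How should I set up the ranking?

The ranking needs new images first. Cationic gold can give clean cell outlines while barely showing released vesicles, most likely because a surface label deposits little metal on anything so small. Your best producer could therefore score like your worst. Prepare replicate dishes and add a heavy-metal membrane counterstain, known as modified NCMIR staining.

Set aside two days and use a fume hood. Everything is at room temperature except the overnight incubation. Below, "wash" means three changes of distilled water, about three minutes each.

1. Fix each dish for 30 minutes with 1% paraformaldehyde plus 3.5% glutaraldehyde in 0.1 M phosphate (pH 7.4), and rinse.
2. Give it 20 minutes in 6 µM positively charged 1.4 nm Nanogold. Wash, gold-enhance for 10 minutes, and wash again.
3. Rinse with 0.15 M cacodylate containing 2 mM calcium chloride (pH 7.4).
4. Begin the counterstain with 20 minutes in that buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide. Wash.
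5. Build on the membrane-bound osmium with filtered 1% thiocarbohydrazide for 20 minutes, then 2% aqueous osmium tetroxide for 30, washing after each.
6. Hold overnight at 4 °C in 2% aqueous uranyl acetate. Wash, add 0.4% lead citrate for 2 minutes, and wash.
7. Image under roughly 10 mg/mL glucose at 30 kV, at up to about 20,000×.

Before rejecting any candidate, make sure purified vesicles are visible, comparing dishes with and without counterstain. Support for this stain is qualitative and comes from another species, so the fraction it misses is unknown. Stain uninoculated medium to learn what precipitates look like, and verify budding by negative-stain TEM.

Then rank by vesicles per cell, listing vesicles per 100 µm² alongside. You will see only material retained within about 2–3 µm of the film. Since you will harvest from broth, measure vesicles in the supernatants too before choosing your two strains.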